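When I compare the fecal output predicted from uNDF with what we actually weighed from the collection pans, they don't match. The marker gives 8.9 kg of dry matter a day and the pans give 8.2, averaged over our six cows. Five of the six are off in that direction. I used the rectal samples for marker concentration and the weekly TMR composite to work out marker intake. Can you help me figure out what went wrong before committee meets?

Possibly very little went wrong. Your numbers imply about 92% marker recovery (8.2 divided by 8.9), which is not unusual for uNDF. Five of six in one direction suggests a modest bias, though it doesn't establish one with so few cows.

My first suspect is overestimated marker intake. Cows tend to leave the long, high-uNDF particles, so using the TMR concentration alone credits them with marker they never ate. Recalculate as uNDF offered minus uNDF refused, using the collection days' intakes and dry matters. Refusals may explain only part of the gap, and a weekly composite can also be forage-heavy or miss those days, so compare it with uNDF calculated from the ingredients.

Next, the rectal samples may have been lower in uNDF than the whole day's feces, so check their times against feed delivery. On a dry TMR fed once each morning, fecal uNDF tends to be lowest in the first four hours after feeding, and grabs taken then would inflate predicted output. Other rations or feeding schedules may shift that low point. If you saved pan composites, run them alongside the grabs and TMR. This is the most useful lab check, because pan feces reading about 8 to 9% higher in relative terms would explain the whole gap, and you could use those values instead. The incubation takes ten days, so start now.

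If the two fecal samples agree, look at pan losses and the assay. The gap is roughly 5 kg of wet feces per cow daily, which could be missed during milking or over the pan edges. Check the collection notes, tares and fecal dry matter, since 13% versus 14% would nearly cover it. Fine particles escaping from the bags also lower fecal uNDF, which a tighter-pored bag or filter method would reveal.

For committee, show both estimates and recovery for each cow, with the mean and confidence interval, and give the grab times as hours after feeding. Use total collection as the primary result unless you find losses. The marker understates dry matter digestibility by about three points at a 25 kg intake, but treatment comparisons should hold if recovery is similar across diets.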